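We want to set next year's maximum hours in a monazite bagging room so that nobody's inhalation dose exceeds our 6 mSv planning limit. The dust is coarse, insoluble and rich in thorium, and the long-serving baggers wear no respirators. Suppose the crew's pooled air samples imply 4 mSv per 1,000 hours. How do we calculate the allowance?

Allowed hours equal the limit divided by hourly dose, giving 1,500 only if the air-based intake holds. Intakes add across shifts, so use arithmetic means and resample highly exposed baggers.

Excretion also scales with intake. Hence intake in Bq/day equals background-corrected daily urinary thorium activity divided by the ICRP prediction for 1 Bq/day over the exposure period.

With such dust, this can be several times the air estimate, depending on assumed particle size and breathing mode. Neither is established as right. Keep the allowance provisional, test urine if detection is feasible, and tighten dust controls if bioassay is consistently higher.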